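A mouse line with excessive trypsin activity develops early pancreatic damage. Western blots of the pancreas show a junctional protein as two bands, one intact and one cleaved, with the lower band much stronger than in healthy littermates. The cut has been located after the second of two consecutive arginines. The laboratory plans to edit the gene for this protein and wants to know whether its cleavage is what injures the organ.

Substitute glutamine for the mapped P1 arginine, immediately before the cut, and keep the other arginine. The reasoning starts from what produces the phenotype.

Injury in an edited mouse can come from remaining cleavage, from other actions of trypsin, or from the edit itself. Glutamine removes the charge that trypsin recognizes while roughly preserving bulk, and can eliminate most excess cleavage. A second substitution then has little left to remove, yet may leave an animal close to a null, whose illness looks like failed rescue.

Cells do not reproduce the demands on an organ. Use them to discard bad candidates, remembering that a defective protein can be expressed, localize and dimerize normally.

Culture can also conceal residual cutting, so measure it in pancreas with trypsin unrestrained. If intact protein I is cut at rate kI and fragment C is cleared at rate dC, then at steady state r = C/I = k/d. With similar clearance, r tracks cutting. The excess is r_disease − r_healthy, and the fraction removed is therefore:

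Suppression = (r_disease − r_knockin) / (r_disease − r_healthy).

Take all ratios from one blot, using knock-ins on the disease background. Reconsider the neighbor only if substantial cleavage remains.

To isolate harm from the edit, compare otherwise normal homozygotes with wild-type mice and both knockouts for survival, histology and digestive enzyme output. This is the decisive control. A match to the substrate knockout rules out a rescue test, whereas a match to the protease knockout suggests that some cleavage is necessary.

Score rescue before any defects of the allele emerge. If it fails, delete the protease in the edited disease line. Recovery with no further fall in r implicates another protease action. Because a ratio hides protein loss, measure substrate abundance too.

The supporting evidence covers one protein and does not separate the number of substitutions from their identity. Even one change may impair function, and several demonstrably used sites may require more.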